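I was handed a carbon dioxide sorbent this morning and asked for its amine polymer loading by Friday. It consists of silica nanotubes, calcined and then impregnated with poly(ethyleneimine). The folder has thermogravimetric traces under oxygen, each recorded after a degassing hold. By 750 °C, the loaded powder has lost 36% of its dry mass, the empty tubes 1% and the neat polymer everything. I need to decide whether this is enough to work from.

I will use the traces as they are and make the usual blank correction. I would turn to nitrogen analysis if this polyamine were on oxidized carbon tubes, since those can apparently combust with the coating and get counted as part of it. Mine are silica and cannot burn, so the loss beyond the blank belongs to the polymer. Allowing for the support's own small loss, I get 100 × (36 − 1)/(100 − 1), or about 35% polymer by weight. I will send that figure with the run conditions.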